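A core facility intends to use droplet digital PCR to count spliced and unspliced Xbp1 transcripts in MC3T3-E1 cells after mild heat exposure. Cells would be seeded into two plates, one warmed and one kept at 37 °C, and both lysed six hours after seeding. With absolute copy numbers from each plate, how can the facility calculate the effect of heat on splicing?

The natural first move is to subtract the control from the heated sample. Consider what each number contains.

With S spliced and U unspliced copies, the fraction is f = S/(S + U). Let b be its resting value. Passaging alone adds a substantial amount, p(t), as MC3T3-E1 cells reattach and spread, whether or not trypsin is used. This term peaks around 6 hours after plating and is gone by 24 hours. The control therefore reads

f(control) = b + p(t).

Since f cannot exceed 1, the largest observable increase is 1 − b − p(t). The proposed harvest makes this room smallest, which could understate the effect of heat. Subtraction recovers the response of resting cells only if the heat and passaging responses simply add, and that is not established. Precise counting cannot help, because the extra spliced transcripts are really there.

For t of 24 hours or more, p(t) drops out and the control reads b. So seed both plates on identical surfaces, wait a full day before heating, harvest together, and then take f(heated) − f(control).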